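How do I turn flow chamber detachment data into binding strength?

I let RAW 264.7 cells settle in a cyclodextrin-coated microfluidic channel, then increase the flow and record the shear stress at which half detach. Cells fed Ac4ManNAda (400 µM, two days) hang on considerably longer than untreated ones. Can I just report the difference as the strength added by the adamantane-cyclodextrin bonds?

Best answer: No, because the tag also activates these cells. Even without cyclodextrin, your treatment increases CD11b and adhesion, with CD86 and F-actin approaching lipopolysaccharide-induced levels, yet no nitric oxide response.

Run one labeled batch through coated and uncoated channels and take that difference. Preblocking the coating with amantadine should shrink it. Also test cells pretreated with amantadine (up to 800 µM) or ManNAc (2 mM), measuring those markers and detachment from uncoated channels. Expect the free tag to reproduce some activation and the sugar to reproduce none.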